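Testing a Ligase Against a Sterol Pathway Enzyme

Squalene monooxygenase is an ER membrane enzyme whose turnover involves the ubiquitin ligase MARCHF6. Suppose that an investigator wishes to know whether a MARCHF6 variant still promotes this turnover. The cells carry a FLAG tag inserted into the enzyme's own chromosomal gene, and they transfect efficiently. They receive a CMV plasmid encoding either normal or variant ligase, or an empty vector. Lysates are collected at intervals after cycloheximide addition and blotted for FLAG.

The conventional chase analysis is appropriate here. Degradation can be badly underestimated when the substrate itself is transiently expressed from a strong promoter, apparently because it outstrips the cell's capacity for ubiquitination and extraction. Such experiments need a weaker substrate promoter. In this example, however, the enzyme comes from its native gene at its ordinary level. Only the ligase is driven by CMV, and that construct can stay as it is.

Quantify each FLAG band within the linear range of detection, and normalize it to total protein in the lane. Express each value as a fraction of time zero for the same transfection. Plot the natural logarithm of this fraction against time. If the points follow a line of slope −k, the half-life is 0.693/k.

Compare half-lives across independent experiments, checking that transfection efficiency and ligase abundance are similar. Use a modest ligase dose, since an excess can obscure differences. If normal MARCHF6 shortens the half-life and an equally expressed variant does not, the variant is impaired under these conditions.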